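A lipid analyst would naturally expect ceramides to stay with phospholipids when fat is washed out of an extract with hexane. Yet some follow the fat into the waste, increasingly so as the methanol layer gets wetter, and the measured profile is short of them.

My other reading concerns Campylobacter from chicken guts. Picked colonies can all belong to one type although another abundant type grows on that very plate, possibly in less pickable form. The mechanisms differ, but in both, the chance of being collected depends on identity.

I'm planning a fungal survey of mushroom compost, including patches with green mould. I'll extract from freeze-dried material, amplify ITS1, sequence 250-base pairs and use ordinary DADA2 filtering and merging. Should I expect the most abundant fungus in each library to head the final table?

Only if passing through the software is independent of which fungus a read came from. Failed pairs are my hexane layer, and cleanly merging pairs are my pickable colonies. A mould with troublesome reads would rank too low, and I'd credit its patch to a neighbour.

With ITS2, quality can give way partway along Trichoderma reads, so that ordinary processing loses the genus even when it dominates. Trimming each read by a sliding window before filtering restores it. Similar quality problems affect some other fungi with ITS1, but I can't predict which of my taxa would suffer.

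I'll therefore inspect both read directions in every sample and process everything twice, once with Trimmomatic SLIDINGWINDOW:5:20 ahead of the filter. The trimmed mates must still overlap by 12 bases. If the problem affects my samples, trimming should raise the merged share of raw pairs, with the gain concentrated in particular genera.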